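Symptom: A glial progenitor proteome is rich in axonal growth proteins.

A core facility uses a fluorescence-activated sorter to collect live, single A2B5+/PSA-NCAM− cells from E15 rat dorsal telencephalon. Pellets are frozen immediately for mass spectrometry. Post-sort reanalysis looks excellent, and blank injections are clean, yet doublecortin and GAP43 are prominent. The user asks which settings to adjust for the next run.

Cause: Postmitotic neurons in this tissue are also A2B5+/PSA-NCAM− and outnumber progenitors by nearly four to one. Narrower gates or a second sort will retain them while still reporting high purity.

Remedy: Use their poorer survival and attachment in culture. Steps 2 and 3 do the purifying.

1. Sort as before, under sterile conditions, and stain a sample for βIII-tubulin. Multiply total cells by the negative fraction to estimate progenitor yield. The ratio above has a narrow evidence base, so rely on your own count.
2. Seed onto fibronectin/laminin in serum-free DMEM/F12 containing N2-type supplements and 10 ng/mL bFGF, at 37°C. Serum would induce astrocytes. Replacing bFGF with PDGF-AA would preserve neurons and lose the progenitors.
3. Maintain for about seven days, passaging twice and discarding unattached cells.
4. Score a sister culture for βIII-tubulin. Finding none in 300 cells puts neurons below about 1% with 95% confidence. Consider a further passage if any remain.
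5. Confirm that cells express A2B5, nestin and Sox2 and lack Olig2, PDGFRα, NG2, O4, CD44 and GFAP.
6. Because those markers cannot rule out stem cells, differentiate spare wells for six days. PDGF-AA at 1 ng/mL with T3 and T4 at about 45–50 nM each should give GalC+ oligodendrocytes. Fetal bovine serum at 2% should give GFAP+ astrocytes. NT-3 at 10 ng/mL with 100 nM retinoic acid should give neurons only in unsorted controls.
7. Rinse and lyse the undifferentiated cultures, matching days of growth and passage number across replicates.

Interpretation: Report the proteome as culture-expanded. Differences from the earlier pellets will mix neuron removal with the effects of culture. If you need the state within the embryo, consider piloting single-cell RNA sequencing, or fixation and sorting for βIII-tubulin-negative cells with a compatible readout.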